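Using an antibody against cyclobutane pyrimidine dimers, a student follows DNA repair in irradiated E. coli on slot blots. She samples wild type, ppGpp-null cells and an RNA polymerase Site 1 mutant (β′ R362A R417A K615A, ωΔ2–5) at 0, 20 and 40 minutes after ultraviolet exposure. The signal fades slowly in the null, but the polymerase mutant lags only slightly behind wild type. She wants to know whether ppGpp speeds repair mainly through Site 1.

**1. Does the slight lag show that ppGpp acts mostly elsewhere?**

It does not. Her allele was designed from low-resolution structures and mainly eliminates phosphate contacts, leaving the residues that recognize guanine. Continued ppGpp binding is plausible, although it needs measuring. An incompletely disabled site can look unimportant on a blot just as it can on a survival plate.

**2. Which strain would answer her question, and how should she validate it?**

She should construct β′ K615A I619A D622A Q623A and leave ω unchanged, removing base recognition and packing along with a backbone contact. She should then titrate purified elongation complexes against 0.1 µM radiolabeled ppGpp and measure the bound fraction on nitrocellulose, comparing both alleles with wild type. The new mutant should show too little binding to fit a curve.

**3. What outcome would support a dominant role?**

The pocket mutant would clear dimers nearly as slowly as the null, and combining the two defects would add no delay. She should keep her early time points, because mutants largely catch up by one hour.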